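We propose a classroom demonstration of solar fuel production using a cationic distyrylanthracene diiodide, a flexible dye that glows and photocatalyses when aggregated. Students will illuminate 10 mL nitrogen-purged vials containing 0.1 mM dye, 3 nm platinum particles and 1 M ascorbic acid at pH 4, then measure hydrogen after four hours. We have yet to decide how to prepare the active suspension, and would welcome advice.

The preparation has to be designed around the donor, by far the most plentiful solute. Anything present in such excess can steer a process through interactions normally too feeble to notice, and its chemical identity may count for more than its bulk properties. When DNA is delivered into wall-free Ilyonectria fungal cells, for instance, mannitol works as the supporting sugar while equally concentrated sorbitol nearly fails, for unknown reasons.

You might likewise expect any strong electrolyte to screen the dye's charges and assemble it. In fact, molar ascorbate dissolves this dye, probably by exchanging with its counterion. Students would see a dim, bleaching solution and no hydrogen.

Please specify that assembly will be induced with a charge-diffuse anion. Dissolve the dye in the donor solution, add platinum to about 8 µM, then add 250 µL of 1 M sodium iodide per 10 mL of final mixture. Platinum remains active at this dose, and chloride is a poor substitute. Confirm brighter emission and particles beforehand. Have students form the aggregates quickly, without heating, because annealed crystals give only about a tenth as much hydrogen.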